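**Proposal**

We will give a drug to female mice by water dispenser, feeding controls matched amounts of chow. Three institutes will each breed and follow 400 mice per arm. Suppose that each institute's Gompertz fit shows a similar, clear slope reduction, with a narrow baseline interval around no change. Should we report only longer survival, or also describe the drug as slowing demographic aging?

**Review**

Many readers will suspect accidental caloric restriction, but matched feeding answers that.

The more interesting issue is that a detailed label would rest on fitted parameters. Error bars from one run leave out differences between runs, so they can lend a label false authority. In mouse lifespan work, the division of a benefit between slope and baseline can change sharply in the next cohort, even when the hazard ratio holds.

That trap requires variation between cohorts to have gone unobserved. Here three separately bred and housed populations would have had the chance to disagree, and would have agreed.

Take the second option. Recurrence in direction and size is what justifies classification, and the narrow baseline intervals support saying that baseline hazard changed little. Present the hazard ratios and three fits, and state that the drug slows demographic aging in these females.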